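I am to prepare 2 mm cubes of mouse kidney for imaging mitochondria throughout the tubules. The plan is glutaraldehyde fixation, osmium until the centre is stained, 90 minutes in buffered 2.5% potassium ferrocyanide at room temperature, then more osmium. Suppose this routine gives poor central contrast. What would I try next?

I would be tempted to soak for days, but these baths advance from the outside. By the time a reagent has done enough at depth, it may have done too much at the surface.

In brain, brief ferrocyanide treatment can leave gradients, but the bath also draws osmium out of the exterior, and very long exposure can disintegrate tissue. I can only suspect the same of kidney, where I might sacrifice the outer tubules to rescue the inner ones.

So I will time ferrocyanide separately. Brain blocks this size can do well with 17–22 hours and further osmium, but labs differ on what is safe. Unless I find a validated kidney protocol to follow completely, I will run 1.5, 6, 12, 18 and 24 hours with identical later processing, inspect rim and centre by electron microscopy, and keep the shortest time that shows clear cristae in both.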